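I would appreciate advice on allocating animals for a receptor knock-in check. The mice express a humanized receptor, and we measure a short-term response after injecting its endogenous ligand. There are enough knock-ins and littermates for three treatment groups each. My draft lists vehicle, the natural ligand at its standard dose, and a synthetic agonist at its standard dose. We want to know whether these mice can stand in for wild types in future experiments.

Spend your three groups on vehicle and two doses of the natural ligand. Both active treatments in your draft probably sit on the response plateau, where a receptor that needs much more agonist can look perfectly healthy.

You can see why from response = maximum × dose/(dose + ED50), where ED50 is the half-maximal dose. A k-fold loss of potency produces its widest gap at √k times the wild-type ED50. For a ninefold loss, the calculated gap is half the maximum at three times ED50, but only about 5% at fifty times that dose.

Before committing the cohort, try three- to fivefold dilutions in wild types. Assign the weakest consistently active dose to one group and five times that to another. As a loosely established guide to scale, humanized MC4R calls for about 40 pmol of intracerebroventricular α-MSH, since 200 pmol can already cover up its defect. Your own pilot must set your amounts.

Analyze the interaction between genotype and dose. Impairment that disappears with more ligand signals lower sensitivity, so the mice would not be interchangeable with wild types.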